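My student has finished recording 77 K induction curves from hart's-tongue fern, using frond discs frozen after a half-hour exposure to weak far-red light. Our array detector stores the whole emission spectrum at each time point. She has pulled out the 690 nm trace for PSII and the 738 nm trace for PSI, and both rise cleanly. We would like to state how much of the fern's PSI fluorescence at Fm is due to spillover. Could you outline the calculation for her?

She should return to the stored spectra, because part of the rise at 738 nm is PSII fluorescence itself. Simply dividing the two Fv/Fm values would overstate spillover, possibly by a third or more.

1. Have her plot R = Fv/Fm at 10 nm intervals between 730 and 780 nm, and note R690. PSII's smooth tail persists after the PSI band subsides, so R should dip and then recover.

2. She should read PSI at the bottom of that dip. The usual position, about 750 nm, rests on limited evidence from flowering plants, so a fern needs its own check.

3. Using the Fm spectrum, she can model the PSII share as γ = (a + bλ)/Fm(λ). A least-squares fit of R = RI + γ·(R690 − RI) yields a, b and RI, the value for PSI by itself.

4. She should reject any solution that misses the dip, has RI above a measured R, or puts γ outside zero to R/R690.

5. Spillover at the dip is S = (R/R690 − γ)/(1 − γ). She should publish it with the range obtained for γ = 0–0.20.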